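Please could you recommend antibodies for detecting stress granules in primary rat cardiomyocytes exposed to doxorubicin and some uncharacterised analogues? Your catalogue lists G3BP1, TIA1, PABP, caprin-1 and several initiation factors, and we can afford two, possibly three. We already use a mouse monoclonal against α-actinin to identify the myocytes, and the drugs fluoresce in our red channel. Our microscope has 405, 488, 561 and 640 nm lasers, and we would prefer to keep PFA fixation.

I'd buy rabbit anti-G3BP1 and an antibody against eIF3b, with eIF4G as a good substitute. G3BP1 gives bright, easily counted granules, while the initiation factor helps establish that they contain stalled translation complexes. That matters with uncharacterised drugs, which may produce foci that contain G3BP1, TIA1 and poly(A) RNA but aren't conventional stress granules. Check that each datasheet shows immunofluorescence after PFA and lists rat reactivity.

If you can afford a third, choose RPS6 or eIF4B as further evidence of stalled translation complexes. PABP indicates polyadenylated mRNA, but that alone won't distinguish the two kinds of foci. Caprin-1 is a good backup if G3BP1 stains poorly, but it binds G3BP1 and so adds less independent information. I'd skip TIA1, whose strong nuclear signal can obscure small perinuclear granules.

Put G3BP1 on 640 nm with Alexa Fluor 647, α-actinin on 488 nm and DAPI on 405 nm, leaving 561 nm unused. Doxorubicin is also excited at 488 nm, so use a narrow emission band, around 500 to 530 nm. If the second marker is also rabbit, stain parallel coverslips with it in far red. To see both in the same granules, choose a goat antibody or a direct conjugate for 488 nm, and move α-actinin to 405 nm in place of DAPI. Use cross-adsorbed donkey secondaries, and avoid goat serum with a goat primary.

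Fix in 4% PFA for 15 minutes, permeabilise in 0.2% Triton X-100 for 10 minutes and block in 3% BSA. Start at the datasheet dilution, or about 1:200, overnight at 4 °C.

Include vehicle and a positive control of 0.5 mM sodium arsenite for 45 to 60 minutes. Doxorubicin isn't a dependable granule inducer, so this makes a negative result interpretable. It can also inhibit transcription, which might suppress granules in your myocytes, so add arsenite to some drug-treated wells to check that they can still form them. If you see foci with a drug alone, check whether cycloheximide prevents them, as it should for conventional granules.

Before staining, image unstained cells treated with each analogue in every channel. Their spectra may differ from doxorubicin's, and drug trapped in lysosomes can look convincingly like granules.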